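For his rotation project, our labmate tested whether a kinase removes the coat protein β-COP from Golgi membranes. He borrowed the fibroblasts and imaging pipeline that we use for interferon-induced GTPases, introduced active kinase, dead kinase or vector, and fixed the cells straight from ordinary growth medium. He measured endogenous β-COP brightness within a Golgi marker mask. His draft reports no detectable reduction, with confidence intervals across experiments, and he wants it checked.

His reading stands. We distrust negatives from this pipeline when heavy cytokine stimulation may have produced enough target to overwhelm the kinase, or when counting positives could conceal dimmer compartments. Those cases need near-threshold induction and intensity measurements. However, β-COP is made constitutively and his cells were unstimulated, so there is no inducer to turn down. He has already quantified the amount on each Golgi. After the normal checks on construct expression and exposure, he can submit the draft, letting his interval show how large a reduction he has excluded.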